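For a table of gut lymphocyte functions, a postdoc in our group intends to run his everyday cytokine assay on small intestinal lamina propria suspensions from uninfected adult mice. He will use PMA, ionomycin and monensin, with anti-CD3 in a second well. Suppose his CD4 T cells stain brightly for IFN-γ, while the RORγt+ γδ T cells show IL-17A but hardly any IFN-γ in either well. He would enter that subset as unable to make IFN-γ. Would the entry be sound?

No, it would mistake a limit of the stimulation for a limit of the cells. Negligible IFN-γ is how this subset responds to either of his stimuli alone, so agreement between the wells does not establish inability. The bright CD4 cells show only that his reagents work. These same γδ cells produce IFN-γ when exposed to IL-23 before PMA/ionomycin.

The essential revision is therefore a priming period. IL-12 at 20 ng/ml is the weaker option: it gives a similar frequency of IFN-γ+IL-17A− cells but fewer cells making both cytokines.

He should culture the mixed suspension with IL-23 at 40 ng/ml for 3 hours, then supplement it with PMA at 50 ng/ml, ionomycin at 750 ng/ml and monensin for an additional 3.5 hours. After staining, he should count IFN-γ+ events in both the IL-17A-positive and IL-17A-negative portions of the live RORγt+ γδ gate. As IL-23 also lifts IL-17 production, he should enter the whole profile in his table under the heading "capacity after IL-23 priming and PMA/ionomycin."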